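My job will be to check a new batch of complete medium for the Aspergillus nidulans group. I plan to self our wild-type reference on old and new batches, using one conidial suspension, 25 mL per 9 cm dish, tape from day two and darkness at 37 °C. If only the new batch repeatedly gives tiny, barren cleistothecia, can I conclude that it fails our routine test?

I would be passing judgement under a single inherited setting, which can make anything with an unusual optimum look defective. Tiny bodies under tape particularly recall hmbB deletions. Those need deep, unsealed plates of 40–45 mL, probably for moderate oxygen restriction, before normal-sized cleistothecia appear at the margin. Even then, spores take four to six weeks to build up, dying off as they do.

That explanation requires a strain that taping doesn't suit. Mine is wild type, which fruits sealed or unsealed, and the old batch would show this very inoculum fruiting under tape. The difference would therefore lie with the medium.

I will pour and tape as planned, then measure and crush ten cleistothecia per plate. If the old batch gives the expected 180–300 µm bodies full of spores and the new one does not, I will reject the new batch.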